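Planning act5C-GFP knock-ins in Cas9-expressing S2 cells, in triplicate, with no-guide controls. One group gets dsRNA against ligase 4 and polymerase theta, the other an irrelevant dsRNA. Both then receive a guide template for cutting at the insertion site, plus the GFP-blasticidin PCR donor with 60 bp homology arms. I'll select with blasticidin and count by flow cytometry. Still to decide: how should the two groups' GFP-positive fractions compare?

Let's draw the cut with its competing exits: ligase 4 joining, polymerase theta joining, and homologous repair from our donor. Knocking down the first two favours the third.

Could 60 bp arms be too short? They would have to make tagging almost undetectable to spoil the comparison, and that length supports repair at a Cas9 break in S2 cells. Both groups get the same arms, and selection enriches rare successes.

We should also ask whether selection cancels between groups. It doesn't quite, because our denominator is resistant cells, including GFP-negative ones with donor inserted randomly or incorrectly. Those insertions depend largely on end joining, so knockdown should reduce them too. That reinforces the expected direction. To reverse it, knockdown would have to harm correctly tagged cells preferentially, and general slowing of growth would not do that.

We should therefore expect a higher GFP-positive fraction with the double knockdown, and few survivors with little GFP in the no-guide controls. We count both groups once selection is complete and report enrichment among resistant cells, since that ratio can differ from the gain in initial editing. An unselected aliquot would measure the latter, and junction PCR would confirm correct insertion.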